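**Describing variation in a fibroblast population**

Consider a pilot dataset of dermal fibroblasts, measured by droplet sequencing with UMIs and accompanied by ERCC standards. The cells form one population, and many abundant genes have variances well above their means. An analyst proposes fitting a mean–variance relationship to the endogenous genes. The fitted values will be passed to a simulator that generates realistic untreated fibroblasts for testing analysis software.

Rejecting this fit because it absorbs biological variation would produce artificial cells that are far too uniform. That objection applies when a curve serves as the technical floor for detecting variable genes. For that purpose, one excludes the potentially noisier spike-ins and calculates a depth-adjusted Poisson baseline, verifying it on homogeneous RNA because findings vary among laboratories.

Here the values feed a simulator, which needs the total variation of real cells. The usual negative binomial fit is appropriate.

Model each endogenous gene with expected count μ_i = N_i × p, where N_i is the cell's endogenous total and p is the gene's fitted share. Estimate φ in variance = μ_i + φμ_i², shrinking uncertain estimates towards the trend across genes. Including N_i prevents depth variation from being counted twice. Then sample depths from the pilot and draw counts using the fitted parameters.

Compare simulated and observed means, variances and zero frequencies before use. Independent draws will not reproduce correlations between genes.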